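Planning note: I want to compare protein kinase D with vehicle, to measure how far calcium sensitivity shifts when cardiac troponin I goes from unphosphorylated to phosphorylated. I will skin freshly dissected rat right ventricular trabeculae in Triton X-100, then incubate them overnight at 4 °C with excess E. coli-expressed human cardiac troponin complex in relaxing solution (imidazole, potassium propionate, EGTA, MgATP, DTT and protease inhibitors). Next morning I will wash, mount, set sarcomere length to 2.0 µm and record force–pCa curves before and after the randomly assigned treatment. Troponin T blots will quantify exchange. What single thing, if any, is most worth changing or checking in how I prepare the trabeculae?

Your force–pCa shift will register only the phosphate that PKD adds during treatment. A small shift could therefore mean either that phosphorylation matters little or that many sites were already occupied when you recorded the first curve.

Rundown is covered by your randomized vehicle group, and setting sarcomere length limits length-dependent changes. PKD also phosphorylates myosin-binding protein C, but as I recall that mainly affects cross-bridge kinetics, with desensitization depending on troponin I Ser23/24. Residual rat troponin I matters more, since it is substantially phosphorylated in freshly excised hearts, although your troponin T blots will at least bound its contribution.

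Those blots cannot tell you whether the human protein stayed unphosphorylated. It leaves E. coli that way, but then spends all night with tissue and MgATP. Triton removes membranes and much of the soluble protein without necessarily removing kinases anchored to the myofilaments, including PKA, which targets the same serines. EGTA suppresses only calcium-dependent kinases, and protease inhibitors offer no protection. Cold slows the reaction and excess troponin dilutes its product, but over so many hours neither guarantees that the incorporated protein escapes. I cannot predict the extent, but you could have excellent exchange and a substantially phosphorylated baseline, and the vehicle group would look perfectly stable.

The risk most worth addressing is that you underestimate the shift because troponin I becomes phosphorylated during exchange. Before the main series, run a Phos-tag troponin I blot on a few exchanged, washed, untreated trabeculae, alongside the input complex and a PKA-phosphorylated standard. If there is more phosphorylation than residual rat protein can explain, add a kinase inhibitor such as H-89 during exchange and wash it out before applying PKD.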